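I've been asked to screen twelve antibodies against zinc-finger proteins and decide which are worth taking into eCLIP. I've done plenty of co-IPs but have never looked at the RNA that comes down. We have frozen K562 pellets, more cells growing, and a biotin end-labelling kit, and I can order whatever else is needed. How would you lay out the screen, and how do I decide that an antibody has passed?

I'd screen in two rounds, first by IP-western and then by imaging RNA for the antibodies that pass. Check that each target is expressed in K562, and whether your pellets were UV-crosslinked before freezing. If not, use them for round one and irradiate fresh cells in cold PBS at 254 nm and 400 mJ/cm², keeping matched unirradiated cells.

For round one, use about 10 million cells and 5 µg of antibody per IP. Use eCLIP lysis buffer and 1 M NaCl washes, since antibodies that work in co-IP often fail here. Blot input, unbound and IP fractions, looking for a dominant band of the right size that is absent with IgG.

For round two, give each survivor three IPs: UV with standard RNase, UV with high RNase, and no UV with standard RNase. Start with 20 million cells in 1 ml, 10 µg of antibody, and 40 or 400 units of RNase I for five minutes at 37 °C. Sonicate and include DNase, as many zinc-finger proteins sit on chromatin. Each batch needs IgG and a positive control such as RBFOX2 or PTBP1, which I'd get working first.

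Wash, dephosphorylate the RNA, and ligate pCp-biotin on the beads, checking that your kit is the RNA ligase type. Wash again, keep a tenth for a western, and run the rest on a 4 to 12% Bis-Tris gel. Transfer to the nitrocellulose you'll use for eCLIP, since kit nylon retains free RNA, and detect with streptavidin-HRP using a milk-free blocker.

An antibody passes if it gives a smear rising from the target's size that tightens with high RNase and clearly exceeds both negative controls, with equal protein recovery with and without UV. I'd use roughly fivefold over no-UV as a working guide, and repeat borderline cases with more cells. Some nitrocellulose products also retain free RNA, so a faint no-UV smear is no reason to fail an antibody. If it's strong, especially with your positive control too, try another product before deciding. A clean IP without RNA may simply mean that the protein binds only DNA. Confirm your best candidates by knockdown, because zinc-finger paralogues often cross-react.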